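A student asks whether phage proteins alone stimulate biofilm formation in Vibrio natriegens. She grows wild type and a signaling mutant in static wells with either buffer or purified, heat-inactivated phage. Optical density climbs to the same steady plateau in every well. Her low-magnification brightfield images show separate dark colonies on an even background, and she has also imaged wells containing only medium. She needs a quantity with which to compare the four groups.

Clustered cells scatter light out of the imaging path, so a colony darkens its pixels roughly in step with the material it contains, provided it is not nearly opaque.

Let I be a pixel's intensity and I₀ the background intensity between colonies. The material at that pixel is then approximately proportional to d = I₀ − I. Noise also produces small values of d, so choose one threshold t just above the fluctuations in blanks and colony-free regions. Contributions from separate pixels add, which gives biomass B = Σd over all pixels with d > t.

Reading B as biofilm assumes that the dark objects depend on matrix. That can fail after substantial phage lysis, when matrix-deficient strains may form large aggregates that inflate their scores. One then calibrates on an infected matrix-null strain and excludes what it forms.

Here the phage is inactivated and the cultures grow without a crash, so that cause is absent. Calculate B with the same threshold throughout and no upper size limit, then compare the groups across replicate wells.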